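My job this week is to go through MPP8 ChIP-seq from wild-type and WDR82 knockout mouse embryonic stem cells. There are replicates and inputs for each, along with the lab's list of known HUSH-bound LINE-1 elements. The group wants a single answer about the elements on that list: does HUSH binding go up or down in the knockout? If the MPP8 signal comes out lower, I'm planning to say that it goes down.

Before starting, I want to be sure one subunit is enough. MPP8 isn't exclusive to HUSH, and there is a place where reading it as HUSH gives the wrong sign. After WDR82 loss in mouse stem cells, its signal relative to total reads climbs at HUSH-bound IAPEz elements even though TASOR, which defines the complex, drops. A question about LTRs or TRIM28-bound sites would call for TASOR profiles in both genotypes.

But every element on my list is a HUSH-bound LINE-1, and I'm only being asked for a direction. At those elements, in this cell type and with this same knockout, MPP8 and TASOR decline together. The data I have can answer the question.

Here is the order I'll work in.

1. I'll check library quality and confirm that the replicates agree and show enrichment over input, so that a failed pull-down can't pass for lost binding.

2. I'll align all the libraries with the same settings and apply one rule for reads that map to several places, since LINE-1 copies resemble each other.

3. I'll use the supplied coordinates as they stand. Widening them to all retrotransposons would bring in LTRs, whose opposite change could cancel the one I'm measuring.

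4. I'll count reads over each element and scale each library to its total reads.

5. I'll calculate log2 of knockout signal over wild-type signal for each element, then see whether the shift is consistent across the list and between replicates.

6. I'll plot the average profile for each genotype beside the distribution of ratios, stating the scaling in the legend.

There is no reason to hold this up for a tagged TASOR line or more sequencing. If the ratios sit consistently below zero, I'll tell the group that HUSH is lost from these LINE-1 elements in the knockout.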